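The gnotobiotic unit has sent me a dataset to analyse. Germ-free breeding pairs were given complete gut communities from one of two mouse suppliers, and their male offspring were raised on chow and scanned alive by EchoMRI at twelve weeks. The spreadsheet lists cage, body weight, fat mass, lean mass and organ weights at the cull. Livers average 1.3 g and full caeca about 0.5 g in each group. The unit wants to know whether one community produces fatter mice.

Before trusting scans from a colonisation experiment, I should think about what was in the gut. EchoMRI becomes unreliable when one group has a greatly enlarged caecum, as germ-free mice do, because a variable share of the contents can register as fat. Neither adjusting body weight nor rescanning after removal repairs that, and I would need fat depots weighed by a blinded dissector.

Here, though, the caeca weigh about half a gram in both groups, which is normal for a conventional mouse. Only the parents were ever germ-free, and the offspring were scanned intact. There is no excess of caecal material to distort the comparison, so scanned fat mass will be my primary outcome.

First, I will confirm that the instrument passed its routine calibration and that both groups were measured with the same settings at a similar time of day.

Second, I will match animal numbers across the records and plot the individual values, looking for entry errors such as fat and lean mass adding up to more than body weight.

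Third, I will compare grams of fat between the communities. Cage mates share microbes, so cage goes into the model as a random effect. I will ask for the parentage records too, so that I can allow for related animals.

Fourth, to see whether any difference simply reflects bigger mice, I will fit fat mass = intercept + community effect + slope × lean mass, with the same allowance for clustering.

Finally, I will report the raw and adjusted differences with confidence intervals, together with the numbers of mice and cages. If one group reads higher, I can interpret that as more fat. If they read alike, the interval will show how large a difference remains plausible. The scans already in hand are the right measurement for this question.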